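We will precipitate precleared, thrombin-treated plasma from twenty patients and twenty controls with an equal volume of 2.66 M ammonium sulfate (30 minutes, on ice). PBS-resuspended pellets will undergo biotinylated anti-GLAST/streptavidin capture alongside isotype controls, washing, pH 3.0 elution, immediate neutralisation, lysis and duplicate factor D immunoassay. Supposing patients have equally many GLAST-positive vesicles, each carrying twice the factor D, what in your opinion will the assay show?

I start from the fact that ammonium sulfate precipitation was developed for soluble proteins, and relies on their surfaces salting out and then rehydrating unharmed. Here the final concentration is 1.33 M, about a third of saturation. Plasma vesicles have protein-covered surfaces and are surrounded by globulins that begin to precipitate at that level, so I expect useful, if incomplete, recovery. Losses shared by both groups would lower the signals while preserving their ratio.

Unlike a protein, though, a vesicle has a membrane that must survive, so I wonder about rupture or clumping. High external salt draws water out and shrinks vesicles, but it does not dissolve bilayers, and thirty minutes on ice is a mild exposure. Resuspension in PBS should reverse most of the shrinkage and aggregation. To erase a twofold difference, damage would have to remove nearly all the vesicular factor D or affect patients' vesicles much more than controls'. I see no reason to expect either.

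My other concern is free factor D, which is far more abundant in plasma than any vesicular pool. It is small and soluble, however, so most should remain in the supernatant at this salt concentration, and capture and washing should remove most of what the pellet traps. Carryover equal to the control vesicle signal would compress a twofold difference to 1.5-fold, but the isotype captures should reveal nonspecific background of that size. The brief acid elution should matter little, because it is neutralised immediately and the whole eluate is then lysed.

I therefore expect the assay to show about twice as much factor D in patients as in controls after isotype subtraction, provided the readings fall within its quantitative range. The raw ratio may be somewhat lower, and absolute amounts will understate what was in the plasma. Attributing the increase to cargo per vesicle rests on the equal vesicle numbers you have supposed.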